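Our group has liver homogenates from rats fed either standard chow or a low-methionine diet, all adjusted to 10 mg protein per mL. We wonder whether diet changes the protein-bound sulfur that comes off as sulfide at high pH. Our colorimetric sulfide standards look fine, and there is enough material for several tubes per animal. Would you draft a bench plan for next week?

Build the week around a long, hot incubation without any reductant. Ascorbate is a tempting addition, but alkali liberates sulfide by itself, and ascorbate sacrifices much of the yield in 80 °C NaOH. Choose trisodium phosphate as your base for tighter replicates.

Start with a pilot containing homogenate, albumin and the two together, to see whether liver interferes with recovery. Albumin alone should come out near 270 µmol/g.

Every 50 µL sample receives 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then should you cap it and start 45 minutes of shaking at 95 °C, because late zinc misses most of the sulfide. Pellet at 8,000 g for 2.5 minutes, give three PBS washes, and allow 30 minutes for methylene blue development before reading at 663 nm.

Once the pilot works, run both diets together with fully processed blanks and standards. Express the results as alkali-labile sulfur per gram of protein. Disulfides also feed this signal, so a dietary difference would not establish a change in polysulfides.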